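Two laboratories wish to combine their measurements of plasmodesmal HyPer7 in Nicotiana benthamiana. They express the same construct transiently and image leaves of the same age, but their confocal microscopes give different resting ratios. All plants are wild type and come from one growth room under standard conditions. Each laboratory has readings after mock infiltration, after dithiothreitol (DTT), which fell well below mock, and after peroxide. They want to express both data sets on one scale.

The telling detail is that both groups are ordinary wild-type plants grown alike. They differ in the instrument used to view them, and a change of microscope does not alter how a leaf responds to a reductant.

That matters because separate DTT calibration can fail when a genotype or treatment disturbs redox balance. In salicylic-acid-depleted or peroxidase-overexpressing tissue, DTT can oxidise the sensor, probably by provoking peroxide production. The supposed minimum is then too high and oxidation is understated. Such material needs a verified minimum from targeted ascorbate peroxidase alone, or a scale explicitly referenced to wild type. Here there is no such disturbance, the ratio falls as it should, and DTT is a suitable minimum for wild-type plasmodesmata. The usual calibration is therefore appropriate.

Each laboratory first fixes its laser powers and detector settings, subtracts background, and calculates R = F488/F405. It takes Rmin from tissue infiltrated with 10 mM DTT, read at a fixed delay such as three minutes. The mock readings already in hand document the direction of the response.

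It then takes Rmax from separate tissue given 10 mM peroxide. A series from 0.1 to 10 mM confirms that the response has saturated. These readings should be made at about three minutes, because oxidation can fade over ten minutes even while peroxide remains present.

Each resting value is converted as 100 × (R − Rmin)/(Rmax − Rmin), using endpoints from the microscope that recorded it. Endpoints should not be shared between instruments, since the raw ratio depends on the relative strength of the two excitation lines.

Before pooling, both laboratories confirm that their mean resting ratio lies between their endpoints and that their converted values broadly agree. The result should be reported as an operational index. It does not measure peroxide concentration, and a true oxidised fraction would require complete endpoints and a correction for the change in brightness at 405 nm.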